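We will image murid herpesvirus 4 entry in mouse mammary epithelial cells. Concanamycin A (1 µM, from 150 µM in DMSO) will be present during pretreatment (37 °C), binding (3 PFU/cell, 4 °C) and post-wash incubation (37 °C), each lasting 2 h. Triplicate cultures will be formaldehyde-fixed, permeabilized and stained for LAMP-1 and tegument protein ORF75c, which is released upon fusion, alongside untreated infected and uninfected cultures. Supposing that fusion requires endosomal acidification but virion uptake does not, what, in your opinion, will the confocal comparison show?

The 150-fold dilution gives about 0.67% DMSO for six hours, which the untreated cultures lack. To mimic the drug, the solvent would have to abolish most fusion. Marked membrane disruption generally takes several percent or more, so this is unlikely, although matching DMSO in the controls is easy.

Incomplete inhibition is also unlikely. Concanamycin A inhibits the vacuolar ATPase at low nanomolar concentrations, so 1 µM is roughly a hundredfold excess or more. Endosomal pH rises within tens of minutes, well inside the pretreatment, and the drug remains present after washing. Uptake and trafficking also take roughly tens of minutes, so two hours at 37 °C should allow substantial fusion in controls, with little new ORF75c synthesis.

Untreated infected cells should therefore show released ORF75c accumulating mainly in nuclei, away from LAMP-1, with some residual puncta. Treated cells should show little or no nuclear ORF75c, because virions are internalized but remain unfused. Their detectable signal should be confined to cytoplasmic puncta, largely associated with LAMP-1-positive endosomes, and may be faint because packed tegument is less accessible to antibody. Uninfected cells should show LAMP-1 vesicles and only background ORF75c staining.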